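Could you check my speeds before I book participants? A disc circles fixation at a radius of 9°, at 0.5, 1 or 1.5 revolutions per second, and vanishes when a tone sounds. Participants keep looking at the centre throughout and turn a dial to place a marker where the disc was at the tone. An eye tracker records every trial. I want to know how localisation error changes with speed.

Your position data come from covertly following the disc and then setting a dial, with the eyes still. Had you measured saccade landings, these speeds would pull them well inside the orbit, and you would need a ceiling near 20°/s, only 0.35 rev/s at your radius. That shortfall belongs to saccades aimed at moving targets, and your participants make none.

Keep all three speeds, which lie below the attentional tracking limit of about 2 rev/s. Use the tracker to confirm fixation, then analyse dial error against speed as planned.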